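Cell biologists use inhibitors to ask whether an enzyme's activity is needed. One such drug blocks the kinase S6K1 and reduces a chemical mark on tubulin. Yet it also leaves the kinase itself more heavily phosphorylated, possibly depleting a form that supports the mark without catalysis.

The difficulty is general: when an intervention changes two things, its outcome cannot be awarded wholly to the one we had in mind.

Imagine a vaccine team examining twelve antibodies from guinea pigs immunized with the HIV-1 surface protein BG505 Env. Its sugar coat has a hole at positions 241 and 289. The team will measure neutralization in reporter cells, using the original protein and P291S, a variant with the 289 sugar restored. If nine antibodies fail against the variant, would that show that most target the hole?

Once more, one intervention is being treated as one effect. P291S stands where the drug stood, and covering the hole corresponds to stopping catalysis. The mechanisms differ, and here the second effect is established: the variant also blocks antibodies to an adjacent patch, C3/V4. Nine could be a considerable overcount.

Failure against P291S leaves the target unresolved. The team should test sugars added separately at 241, 289 and 465, alongside C3/V4 changes, and note where potency drops below half.

Antibodies stopped at 241 but indifferent to C3/V4 changes are hole candidates, although imaging must exclude the nearby fusion peptide. Those impaired at 357–360 or 396 could recognize either C3/V4 or the overlapping C3/465 site. Needing sugars 339 and 392 while tolerating 241 favours the former. Failing at 465 while largely tolerating 241 and 289 favours the latter, though that distinction should be reported as provisional.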